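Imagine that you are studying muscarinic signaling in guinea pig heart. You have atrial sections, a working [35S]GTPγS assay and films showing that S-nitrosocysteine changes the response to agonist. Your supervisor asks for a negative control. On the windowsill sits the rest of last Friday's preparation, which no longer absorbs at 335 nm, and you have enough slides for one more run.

Spend some of those slides testing Friday's solution itself. The absorbance tells you nothing about what its breakdown products do. In brain sections, this donor can turn from enhancing muscarinic responses to almost erasing them after two days in light and air. Whether heart behaves likewise is unknown. Compare the old solution with untreated and pH-matched vehicle sections across several receptors, and accept it only if it changes nothing. Build your specificity argument on reversal by 1 mM dithiothreitol and on agreement between different freshly made S-nitrosothiols.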